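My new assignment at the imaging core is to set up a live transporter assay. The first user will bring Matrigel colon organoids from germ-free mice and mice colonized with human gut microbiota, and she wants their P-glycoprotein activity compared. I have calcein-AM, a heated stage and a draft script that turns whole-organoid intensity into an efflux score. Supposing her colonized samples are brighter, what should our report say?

My script would score them as weaker pumpers. Such organoids do look brighter, yet colonized mouse colon tissue has more P-glycoprotein, so I can't trust that conversion. Intensity also depends on esterases activating the dye, and apical-in organoids pump into a lumen my script includes.

I'll add wells with a saturating dose of a selective inhibitor for both groups, imaged at unchanged settings. Any gap left means something beyond the pump contributes.

I'm deleting the efflux score. Our default report will give brightness and say that the difference in pump activity is unknown.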